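Spray a fine mist of oil over an agar plate, and halos appear around bacteria that make surfactant. Their width reflects both activity and reach. A strain with a modest halo can have the most potent extract, probably because its peptides dissolve poorly and remain close by. So a ranking can be overturned by a property you never meant to rank.

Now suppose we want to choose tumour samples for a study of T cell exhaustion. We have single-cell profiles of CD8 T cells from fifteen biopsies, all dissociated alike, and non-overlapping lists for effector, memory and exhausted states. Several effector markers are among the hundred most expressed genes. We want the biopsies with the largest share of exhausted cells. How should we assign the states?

Notice that our lists, like those surfactants, are unlike in a way that has nothing to do with the question. Let that difference into the score, and the best-endowed list gets a bonus. For mobility, read abundance. If we reach for SCANPY or Seurat, each marker is compared with controls from one of 25 bins, and the genes at the very top stand far above the rest of their bin. The effector list would probably collect the bonus, exhausted cells would be called effectors, and we could pass over useful biopsies.

Having no genes in common doesn't protect lists from these offsets. You need closely matched controls, so choose Adjusted Neighborhood Scoring from the start. Put all fifteen samples together and line up the genes by mean log-normalized expression. Set aside markers in the top 50. For every other marker, slide a 100-gene window along the line, skipping that signature's own genes, until its average best matches the marker's. In each cell, subtract those controls, average over the list, and assign the state with the highest result.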